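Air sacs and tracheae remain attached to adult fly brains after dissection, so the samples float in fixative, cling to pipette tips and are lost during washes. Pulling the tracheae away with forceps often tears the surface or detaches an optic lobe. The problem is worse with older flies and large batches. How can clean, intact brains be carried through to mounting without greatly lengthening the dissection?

Trapped air is what makes them float, so remove only the big air sacs at dissection and leave the fine tracheae until after fixation, when the tissue is tougher.

1. Dip the flies in 70% ethanol for about 30 seconds, rinse in PBS and dissect fully submerged. Removing the wax stops them carrying bubbles under.
2. Lift off the loose, silvery sacs by gripping only the sac and peeling along the surface. Leave anything that resists, especially at the optic lobe junction.
3. Fix in 4% paraformaldehyde with 0.1% Triton X-100 for 20 minutes on a nutator, then wash in 0.3 to 0.5% Triton. Most brains sink over the washes or overnight at 4°C.
4. Pre-rinse tips with PBS containing Triton and 1% BSA to stop sticking. Keep the brains in one glass well and exchange solutions under the microscope, leaving a little liquid behind.
5. Pick off any remaining tracheae just before mounting, and use coverslip spacers.

For persistent floaters, try a few minutes of gentle vacuum after fixation, releasing it slowly. For large batches, move them between solutions in fine mesh baskets, or stick fixed brains to a poly-L-lysine coverslip in detergent-free PBS and process that.

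Use flies aged three to five days where the experiment allows, and dissect about 20% extra when it doesn't.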